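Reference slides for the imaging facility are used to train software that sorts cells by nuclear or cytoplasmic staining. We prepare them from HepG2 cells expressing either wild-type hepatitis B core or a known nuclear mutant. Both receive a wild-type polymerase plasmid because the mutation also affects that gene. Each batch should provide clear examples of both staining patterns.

Core's location depends partly on its own abundance and on cotransfected polymerase, which tends to retain it in the cytoplasm.

1. Use less than one-fifth as much polymerase plasmid as core plasmid, such as 100 ng with 700 ng, because generous dosing can blur the classes.
2. Include lower doses and none, balanced with empty vector, because this guide comes from one construct in Huh7 cells.
3. Survey wild type across doses and times, because early or sparse core can be nuclear.
4. Match dose, timing and antibody, and blot for similar expression, so that differences reflect the mutation.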